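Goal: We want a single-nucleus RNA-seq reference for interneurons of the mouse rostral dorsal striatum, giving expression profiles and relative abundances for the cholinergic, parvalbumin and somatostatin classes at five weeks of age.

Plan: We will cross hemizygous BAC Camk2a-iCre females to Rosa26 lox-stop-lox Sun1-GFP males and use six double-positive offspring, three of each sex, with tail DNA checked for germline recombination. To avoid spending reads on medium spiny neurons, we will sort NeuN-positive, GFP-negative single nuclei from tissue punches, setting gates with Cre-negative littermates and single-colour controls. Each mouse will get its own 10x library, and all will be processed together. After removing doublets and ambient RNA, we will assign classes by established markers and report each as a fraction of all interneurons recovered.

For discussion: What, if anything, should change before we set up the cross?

Our sort assumes that a GFP-positive nucleus is never one of the interneurons we want to count. Camk2a is strongly expressed in medium spiny neurons, but the reporter records whether a cell has ever made enough Cre to remove the stop cassette. Weak or brief expression at any time before five weeks, including expression peculiar to the BAC, would label an interneuron permanently and send it to waste. If that happens more in one class, our proportions will be wrong, and if it affects a subtype within a class, the expression profile will shift too.

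Several other worries are already covered. Bringing Cre through the mother and the reporter through the father keeps them apart until fertilisation, and the tail check should catch widespread early recombination. It cannot reveal recombination confined to some neurons, though. Spiny neurons that escape labelling will cost us reads without changing the fractions, because we identify them by markers and count only interneurons. Our gating controls should place the GFP boundary correctly, and separate libraries processed together will show variation between mice.

None of those steps tells us who is on the discarded side of the gate. All six mice could agree closely, with all three classes present, while sharing the same bias. We cannot say from the design how large the loss would be, and it may be small, but we can be quite sure that the planned data would not measure it. Sequencing a little of the GFP-positive fraction would be a weak check, since interneurons make up only about five percent of striatal neurons and the missing ones would be scattered among thousands of spiny neurons. In sections, we can find hundreds of each class and look directly at their nuclei.

We should set up the cross as planned, but breed a few extra double-positive animals and validate the gate before making libraries. At five weeks, we will stain their rostral dorsal striatum for ChAT, parvalbumin and somatostatin alongside NeuN, and count how many cells in each class are NeuN-positive and GFP-negative. If nearly all are, we proceed. If any class is appreciably excluded, we drop the gate responsible and pay for the extra nuclei.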